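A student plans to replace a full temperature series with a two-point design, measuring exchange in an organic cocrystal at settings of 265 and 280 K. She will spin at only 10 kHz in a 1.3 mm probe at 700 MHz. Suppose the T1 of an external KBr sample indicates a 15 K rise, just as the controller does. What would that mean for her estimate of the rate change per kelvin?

**Would the match establish a 15 K rise?**

No. In this probe type and range, T1 can match the set-point span while giving about half again the span of the KBr shift. The two can also differ by about 10 K in absolute temperature, and the inconsistency appears with slow as well as fast spinning.

**How much could that matter?**

If the shift indicated a rise of only 10 K, her change per kelvin would be 50% larger on that scale. Outcomes differ between laboratories, so she has to measure this herself.

**What should she do?**

She should add a middle setting and read T1 and shift consecutively at all three after equilibration, anchoring the shift without T1 and repeating the first point. If temperatures and spans each agree, her calibration stands. Otherwise, she should recheck fits and referencing, then measure neat methanol under matched conditions, using T = 409.0 − 36.54Δ − 21.85Δ² (T in kelvin, peak separation Δ in ppm). She should work with the span it supports and note the conflict, or report the range if no two methods agree.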